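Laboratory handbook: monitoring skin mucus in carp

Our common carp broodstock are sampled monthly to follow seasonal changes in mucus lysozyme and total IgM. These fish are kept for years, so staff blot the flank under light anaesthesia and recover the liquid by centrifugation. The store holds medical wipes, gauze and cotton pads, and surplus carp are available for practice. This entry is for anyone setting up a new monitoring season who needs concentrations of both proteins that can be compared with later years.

Select a blotting material for each protein by testing it against mucus that has touched no absorbent. Materials retain different proteins, so standardising on one can leave a target reading low all year. Preferences from salmon may not hold in carp.

1. Scrape about twenty surplus fish, to cover weak and strong samples.
2. Split each sample into 300 µL aliquots, one per material plus a control, so that differences between fish cancel.
3. Load 0.45 µm centrifugal filters with comparable amounts of absorbent and add the aliquots. Omit absorbent from the control, which isolates the material's effect.
4. Spin at 13,000 × g for ten minutes at 4°C. Assay both proteins with matched aliquots on one plate, to avoid plate differences.
5. Using standard curves, calculate percentage recovery as 100 × absorbent concentration / control concentration.
6. Adopt the material with high, consistent recovery for each protein. If the choices differ, blot separate, fixed sites and never pool the filtrates, because pooling reintroduces the loss.
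7. Confirm adequate volume and undamaged skin on live carp, since tubes cannot show either.
8. Retest whenever the brand, species or target changes, because retention may change too.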